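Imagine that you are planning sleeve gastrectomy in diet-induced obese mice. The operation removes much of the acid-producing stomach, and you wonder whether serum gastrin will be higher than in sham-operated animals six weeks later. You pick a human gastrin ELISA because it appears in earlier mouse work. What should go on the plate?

Give some wells to mice whose answer you already know. At least one human kit used in earlier mouse work reportedly cannot separate high-gastrin animals from controls, so matching sleeve and sham readings could mislead you. Include Kcnq1 knockouts, which have elevated fasting gastrin, and age-matched controls, about four of each. Fast every mouse, process all blood cold and save aliquots. If the known difference appears at about its expected size, interpret your surgical comparison. If it doesn't, withhold the words "no change" and send the aliquots for a mouse-validated radioimmunoassay.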